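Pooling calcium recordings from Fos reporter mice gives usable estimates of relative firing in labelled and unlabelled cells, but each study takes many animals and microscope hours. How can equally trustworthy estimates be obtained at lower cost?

Calibrate on a small subset, then get more from each animal. The main threat is that labelled and unlabelled cells may convert spikes into fluorescence differently, a bias that pooling cannot remove. Fos-induced CA1 pyramidal cells tend to give smaller transients per spike despite similar decay, at least in slices, so imaging probably understates their relative firing. That may not hold for other regions, reporters or indicators, so don't borrow a correction factor. Use existing paired loose-patch and imaging data from your preparation, or start with roughly ten cells per group across several mice. If responses are roughly linear, divide each group's integrated dF/F per second by its integrated dF/F per spike, carrying the uncertainty into the firing ratio. Reuse that calibration while the indicator, expression time and conditions stay comparable.

Next, subsample your existing recordings by mouse, field and duration to find the cheapest design that preserves the confidence interval on the firing ratio. Compare both groups within each field and use a hierarchical model. Shorter sessions and multiplane imaging can save microscope hours, provided the frame rate still supports your calibration. Favour fields with enough labelled cells, since they usually limit precision. Once variation between mice dominates, though, extra cells cannot replace animals.

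Reanalysing archived or shared recordings is cheaper still when the reporter timing and behaviour match. If you only need mean rates from a few cells, targeted loose-patch alone avoids spike inference, although throughput is low. Fos staining cannot substitute for measuring firing.

Before switching, check that the reduced design reproduces the full estimate in mice you didn't use to choose it.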